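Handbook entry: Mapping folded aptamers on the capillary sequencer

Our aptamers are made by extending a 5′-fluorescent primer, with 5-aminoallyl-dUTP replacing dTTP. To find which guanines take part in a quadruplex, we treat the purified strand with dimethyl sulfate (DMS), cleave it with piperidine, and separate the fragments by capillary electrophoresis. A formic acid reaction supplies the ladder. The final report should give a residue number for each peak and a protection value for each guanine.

1. Write out the expected peaks, counting aminoallyl-dU (X) as a cleavage site. **The ladder shows A, G and X, and the DMS traces show G and X.** If you skip X as you would thymine, each X peak pushes later assignments one purine toward the 3′ end, or one guanine in a DMS trace. Cleavage at residue n leaves n−1 nucleotides attached to the dye.

2. Anneal matched portions in 50 mM KCl and 50 mM LiCl. Lithium disfavours quadruplexes and so provides the reference.

3. Treat with about 1% DMS for two minutes at room temperature, adjusting until most strands stay uncut, because repeated cuts favour short fragments. Quench, precipitate, and heat in 1 M piperidine at 90 °C for 30 minutes, having confirmed that your dye tolerates this.

4. Run these with untreated DNA, a piperidine-only control and a formic acid ladder of the same modified strand. The controls reveal cleavage that needs neither DMS nor acid, but clean controls do not rule out X peaks after treatment.

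5. Number from a distinctive cluster, because the shortest fragments may be lost. Peaks strong only in the ladder are A. Use the known sequence to sort shared peaks into G and X. The resolved ladder peaks should match the count of A, G and X, with gaps at C and at any ordinary T in the primer.

6. Subtract background, normalise to total trace signal, and calculate 1 − (potassium area / lithium area) for guanines only. List X separately, since it does not report guanine N7 accessibility and can make a protected tract look exposed.

7. Settle doubtful assignments with a thymine version, which should lack the X peaks. Compare patterns, as mobilities may differ. The evidence for X cleavage is limited and qualitative, so judge peak strength from your own traces, and test synthetic strands, conjugated amines and other C5 modifications separately.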